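How much of what is in your tube did your method put there?

When PCR copies long and short versions of a gene's message together, strands from the two can pair up, leaving the surplus as a loop. These hybrids can lag on a gel, where they look like additional versions made by the cell.

Sequencing preparations have impostors too. A method designed to capture the starts of RNA molecules can also collect products containing its own primer, possibly because the copying enzyme treats the primer as another template. The mechanisms differ, but each procedure creates species that its usual readout fails to identify.

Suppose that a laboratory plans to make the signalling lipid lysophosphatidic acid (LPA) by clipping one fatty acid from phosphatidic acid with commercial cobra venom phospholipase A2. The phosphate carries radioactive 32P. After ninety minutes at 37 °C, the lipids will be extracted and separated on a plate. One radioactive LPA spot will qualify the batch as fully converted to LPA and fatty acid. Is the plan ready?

Once again, an active mixture is trusted to make only the advertised product. The digest takes the place of the copying reactions, and the plate that of the gel. But whereas PCR's extras add bands, a lipid that lost its phosphate would leave no mark, flattering both yield and purity.

The corresponding bee venom reagent can do just this, probably because contaminating phosphatase turns LPA into monoglyceride. A single radioactive spot cannot exclude that. For cobra venom it is only a suspicion, which a pilot would settle.

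The laboratory should compare digests with and without enzyme, measure free radioactive phosphate in the watery layer, and stain a neutral-lipid plate beside a monoglyceride standard. Only if both byproducts are negligible should the vial read "LPA plus fatty acid".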